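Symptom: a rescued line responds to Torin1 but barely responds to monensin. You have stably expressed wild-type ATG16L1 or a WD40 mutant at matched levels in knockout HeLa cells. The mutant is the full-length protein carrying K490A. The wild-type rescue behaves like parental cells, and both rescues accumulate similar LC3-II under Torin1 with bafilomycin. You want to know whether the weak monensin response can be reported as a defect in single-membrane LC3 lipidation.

The usual reading assigns a lost function to the part that was mutated, which can mislead when the mutation breaks the WD40 propeller. Its seven repeats close into one ring, and losing one does more harm than losing all seven. Canonical lipidation nearly disappears, and FIP200 binding can fail even though its site remains. Removing the entire domain is milder, but it can delay induction by hours and lower basal turnover, both of which a single stimulated sample can miss.

Your construct, however, is a full-length K490A protein. No repeat is missing, and this substitution is the preferred way to impair single-membrane lipidation while sparing the canonical route. The preserved Torin1 response fits that expectation, so the usual reading stands.

Normalize LC3-II to a loading control, compare the monensin-induced increase between rescues across independent replicates, and report the single-membrane defect. Evidence on the deletions is limited and laboratories disagree about whole-domain removal, so check early and late responses in your own cells if you later add such a construct.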